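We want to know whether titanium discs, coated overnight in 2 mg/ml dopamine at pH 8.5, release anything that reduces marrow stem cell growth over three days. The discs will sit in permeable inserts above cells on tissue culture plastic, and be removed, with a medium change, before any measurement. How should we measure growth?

Polydopamine could react with an assay dye, but your discs will be gone before any is added.

The plan does resemble one in which a surface improves attachment yet slows division. Cells growing on polydopamine can give a viability signal that starts above the control and drops below it over 24–72 hours, because fewer accumulate. The cause is unknown and findings vary, so anyone seeding onto it should check. That effect requires contact, however, and your cells never touch the discs.

Use an ordinary CCK-8 assay. Seed sparsely enough to avoid confluence, compare coated discs with uncoated discs and empty inserts, and read at 24, 48 and 72 hours. Subtract medium blanks and express each result against its same-day control.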